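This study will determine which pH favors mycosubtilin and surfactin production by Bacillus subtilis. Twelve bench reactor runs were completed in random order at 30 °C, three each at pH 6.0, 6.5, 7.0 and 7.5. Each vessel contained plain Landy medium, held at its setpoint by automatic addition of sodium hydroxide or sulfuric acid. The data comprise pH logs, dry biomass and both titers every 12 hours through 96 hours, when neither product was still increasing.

The natural first analysis is to compare production directly across setpoints, and that is appropriate here. Such comparisons can mislead in flasks where the acidic conditions contain 100 mM MES, which can reduce mycosubtilin roughly sixfold and also suppress surfactin. In that setting, MOPS alone is preferable despite slightly more drift. These reactors were titrated automatically and contained neither buffer, so no buffer comparison or correction is needed.

We will confirm from the logs that the setpoints were held, then plot biomass and each product against time for every run. The full time course will be used because surfactin can build up after 48 hours and mycosubtilin can fall from an earlier maximum.

Each run will count as one replicate. For each product, we will compare peak titers by one-way analysis of variance, inspect the residuals, and report pairwise differences with Tukey confidence intervals. We will also calculate product formed per gram of dry biomass per hour and the ratio of the two products. Differences will be attributed to pH, and we will recommend a setpoint with its harvest time.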